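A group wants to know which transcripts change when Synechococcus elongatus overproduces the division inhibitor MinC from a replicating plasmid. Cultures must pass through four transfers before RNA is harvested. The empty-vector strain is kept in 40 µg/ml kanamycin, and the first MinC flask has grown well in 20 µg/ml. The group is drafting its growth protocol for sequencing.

**1. Most people would simply scale up at 20 µg/ml. Why is that risky?**

One healthy flask can overstate the lasting dose about fourfold. Selection probably enriches cells with more plasmids and thus more MinC, so the workable level may be near a tenth of the control's, around 4 µg/ml. By harvest, the RNA could mostly reflect dying cells.

**2. What should come before sequencing?**

Grow the strain at 40, 20, 10, 5, 2.5 and 1.25 µg/ml through at least the four planned transfers, with plasmid-free cells alongside. Centrifuge a sample each time and reject doses that leave blue pigment in the supernatant. Pick one that preserves both growth and the plasmid. The tenfold estimate comes from a single other species, so this test decides.

**3. What makes the final comparison interpretable?**

Both strains must receive the same low dose, or antibiotic responses will be confused with MinC responses. Confirm excess MinC by immunoblot. If plasmid-free cells survive that dose, start from early passages and verify the plasmid throughout.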